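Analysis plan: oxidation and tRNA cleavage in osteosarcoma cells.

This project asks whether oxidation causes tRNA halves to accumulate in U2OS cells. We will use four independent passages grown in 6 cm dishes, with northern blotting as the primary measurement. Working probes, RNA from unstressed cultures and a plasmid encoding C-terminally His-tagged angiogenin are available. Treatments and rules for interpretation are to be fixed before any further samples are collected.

A band of tRNA halves reflects two events. Angiogenin and related RNases start cutting when they separate from RNH1, and the products accumulate further when oxidation inhibits RTCB, a ligase that probably reseals them. Menadione triggers both events. The customary stressor, arsenite, triggers only release, and the antioxidant N-acetylcysteine (NAC) does not prevent the resulting cleavage. Hydrogen peroxide only inhibits RTCB and yields few halves. Arsenite could thus lead us to credit oxidation wrongly, and peroxide to dismiss it.

1. The primary treatment will be 100 µM menadione for 2 hours. Every passage will also include vehicle, 5 mM NAC, and menadione with NAC.
2. We will probe for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, and calculate half signal divided by the sum of half and full-length signals.
3. The deciding comparison will be menadione with and without NAC, paired by passage. NAC should remove the increase. Because it can also react directly with menadione, we will attribute the halves to oxidation only if a non-thiol antioxidant rescues too.
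4. We will assess RTCB inhibition by probing for precursor tRNA-Tyr fragments, which build up when its exons go unjoined.
5. To assess release, we will express tagged angiogenin for 48 hours, treat, immunoprecipitate the tag from cytoplasmic lysate, and blot for both proteins. A lower ratio of RNH1 to angiogenin will indicate release.
6. Because other laboratories have had mixed results, we will check the model in our stock using 500 µM arsenite, 1 mM peroxide, and both together for 2 hours. The combination should exceed either alone.

Precursor fragments without halves will suggest that the RNases stayed inhibited, while modest halves without precursor fragments will suggest active RTCB. Conclusions will be limited to this line and these doses. We will not claim angiogenin dependence without depleting it, or take arsenite's resistance to NAC as excluding every redox mechanism.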